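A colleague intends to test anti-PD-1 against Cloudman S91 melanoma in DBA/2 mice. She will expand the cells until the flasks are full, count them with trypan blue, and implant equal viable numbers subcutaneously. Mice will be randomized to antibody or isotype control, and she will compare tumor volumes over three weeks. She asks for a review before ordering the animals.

The randomization is sound, but I would change the harvest. Equal live counts need not mean equal ability to form tumors. In at least one stock of another melanoma, B16F10, cultures near confluence pellet black, and black cells give smaller day 12 tumors than pale cells in the skin of C57BL/6 mice. This has not been established for S91. If it carries over, small control tumors could leave her little room to detect a benefit.

Extra flasks are a cheap precaution. She should collect them before they pass 80% confluence, record pellet color, and require 95% viability or better. Should her S91 cells be black even at low density, confluence alone should guide her.

If she needs to use cultures that have darkened, she should first compare them with pale ones at the same viable dose, using about five mice each and measuring on days 4 and 12. Only agreement across several batches would justify relaxing the limit. For this experiment, I recommend sparse flasks, with a new thaw to replace any that turn black.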